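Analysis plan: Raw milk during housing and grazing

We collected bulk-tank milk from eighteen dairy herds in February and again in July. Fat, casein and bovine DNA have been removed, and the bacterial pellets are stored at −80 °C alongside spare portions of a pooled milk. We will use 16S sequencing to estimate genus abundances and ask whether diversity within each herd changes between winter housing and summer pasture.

All pellets will be digested before bead-beating. Beating alone, however adequate the amplicon yield, tends to lower both Shannon diversity and the shares of Staphylococcus and Streptococcus. Extraction effects could rival our seasonal differences.

Pellets will receive 450 µL Solution MBL containing 100 U mutanolysin and lysozyme (our chosen final concentration is 25 µg/mL) for 30 minutes at 37 °C. We will then add 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C, shaking both incubations at 350 rpm. Ten minutes at 70 °C, beating and PowerFood column purification will follow.

Beforehand, we will process a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium, beating either for 10 seconds at 4 m/s or for six 30-second runs at 6.5 m/s. Whichever better reproduces its known composition will be adopted.

Our outcome is effective Shannon diversity, exp(−Σ p ln p), with p denoting taxon proportions. Because findings vary among laboratories, we will also extract pooled-milk replicates with and without enzymes and judge the difference against replicate variation.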